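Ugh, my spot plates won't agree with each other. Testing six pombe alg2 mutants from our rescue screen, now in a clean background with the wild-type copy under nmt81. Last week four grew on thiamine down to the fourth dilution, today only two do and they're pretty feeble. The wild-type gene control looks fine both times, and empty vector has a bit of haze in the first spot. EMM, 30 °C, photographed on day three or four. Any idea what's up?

I'd suspect borderline alleles plus variable carryover of wild-type Alg2, which takes several divisions to dilute out after nmt81 repression. That would explain the empty vector haze, and scoring on day three versus four would exaggerate the differences.

Pregrow three fresh isolates of each in EMM with 15 µM thiamine for about 16 hours, keeping them in log phase. Match the ODs, spot onto one fresh batch of plates with and without thiamine, and photograph at both 72 and 96 hours. Spot undepleted cultures alongside. If only those reproduce last week's growth, it was carryover.

If isolates of one mutant disagree, suspect plasmid copy number or suppressors, and integrate the allele. Tetrads from a heterozygous alg2 deletion will settle whether it supports growth alone.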